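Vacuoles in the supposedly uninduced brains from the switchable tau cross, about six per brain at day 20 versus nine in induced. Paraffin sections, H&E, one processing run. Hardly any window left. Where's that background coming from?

Most likely it is leaky tau expression, since switches such as GeneSwitch are often partly active without induction.

- Check for leak with a tau western on uninduced, induced and UAS-tau-only heads. If uninduced flies express tau, exclude inducer carryover, then try a tighter driver or Gal80ts with rearing at 18°C. Tau without a driver calls for another insertion.
- Age and genetic background also produce vacuoles. Section day 20 driver-only and wild-type flies, and outcross if they also approach six.
- Processing can create holes throughout a run. Irregular tears suggest fixation or cutting problems, so score blind and count only rounded holes above a fixed size.

Section newly eclosed flies too, since vacuoles then suggest developmental damage. If the baseline stays stable, day 30 may widen your window.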